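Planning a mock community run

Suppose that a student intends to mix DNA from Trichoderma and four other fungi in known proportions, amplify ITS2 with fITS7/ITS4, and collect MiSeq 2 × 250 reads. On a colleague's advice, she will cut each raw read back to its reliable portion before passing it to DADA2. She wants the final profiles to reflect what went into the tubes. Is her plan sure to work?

She can expect it to recover Trichoderma, though the proportions will be approximate. With these primers and reads, the genus loses forward-read quality abruptly near base 125. The poor tails cause its pairs to fail filtering and merging, so an untrimmed analysis can miss it even when it dominates the mixture. Removing the tails raises the share of its raw pairs that merge from almost none to about four fifths. Profiles then follow the input DNA ratios, with Trichoderma somewhat overrepresented.

The essential step is to run Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20 on every sample's raw reads. Primer removal comes next, followed by filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, then denoising and merging.

The 5:20 setting works here, although it has not been shown to be the best possible. Shortened reads can also lose the overlap that a long amplicon needs. If one of her other fungi has a long ITS2 and disappears after trimming, she should first try a gentler cut or concatenate the pairs. She should go ahead with 5:20 on all her libraries.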